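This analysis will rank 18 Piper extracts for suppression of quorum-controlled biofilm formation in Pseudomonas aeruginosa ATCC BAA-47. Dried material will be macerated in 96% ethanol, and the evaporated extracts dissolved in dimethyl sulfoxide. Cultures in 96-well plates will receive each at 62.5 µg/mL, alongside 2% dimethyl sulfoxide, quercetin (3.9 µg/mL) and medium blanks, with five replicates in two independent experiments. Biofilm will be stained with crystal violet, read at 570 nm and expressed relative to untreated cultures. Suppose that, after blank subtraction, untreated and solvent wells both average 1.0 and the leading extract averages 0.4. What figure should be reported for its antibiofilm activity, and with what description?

Your numbers give 0.4/1.0, or 40% of control staining remaining. The solvent wells match the untreated ones, so 2% dimethyl sulfoxide needs no correction, and readings of 0.4–1.0 should be within the reader's linear range.

I'd first consider whether the extract simply reduces growth, since fewer cells can leave less biofilm. At 62.5 µg/mL, a constituent making up roughly 1–10% of the extract is present at only about 0.6–6 µg/mL. P. aeruginosa has a restrictive outer membrane and strong efflux, and crude plant extracts usually need hundreds of µg/mL or more to inhibit it. Growth suppression large enough to explain the whole drop is therefore unlikely, although you haven't measured it. Reading turbidity before washing, against cell-free extract wells, would check it cheaply.

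The second issue is attribution. Crystal violet stains attached cells and matrix, which also depend on motility, adhesion and iron supply. An effect on any of these could plausibly give a drop of this size, and including quercetin doesn't establish that your extract acts through quorum sensing. This limits the wording but leaves the measurement intact.

Report about 60% inhibition of biofilm formation at 62.5 µg/mL, described as a reduction in crystal-violet-stained biomass of P. aeruginosa ATCC BAA-47 relative to untreated cultures, with no solvent effect. The 40% figure is the biofilm remaining. You can rank the extracts on that basis at this concentration. Call the leader a candidate for quorum-sensing inhibition until you have shown unchanged growth together with reduced las or rhl reporter activity or signal production.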